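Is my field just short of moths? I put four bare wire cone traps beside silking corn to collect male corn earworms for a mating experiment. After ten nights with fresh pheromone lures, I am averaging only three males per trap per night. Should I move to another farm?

Concluding that moths are scarce could mistake poor trapping for a small population. Males apparently use brightness against foliage as well as scent, and gray wire is inconspicuous. Wrap each cone and collector separately in white cheesecloth, keeping the openings clear. Yellow works well too. Gains range unpredictably from modest to severalfold, so start with two wrapped traps, each paired with a bare one. Use identical lures, swap positions nightly, and compare both counts and shares of each pair's nightly total before deciding to move.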